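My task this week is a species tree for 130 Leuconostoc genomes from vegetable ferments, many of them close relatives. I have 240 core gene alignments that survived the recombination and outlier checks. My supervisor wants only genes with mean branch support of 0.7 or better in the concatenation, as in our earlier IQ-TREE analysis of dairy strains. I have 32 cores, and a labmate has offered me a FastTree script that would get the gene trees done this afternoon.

Above all, I must keep the scoring in IQ-TREE, running `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` on 32 genes at a time. I will average every internal support, including the zeros, divide by 100, and keep genes at 0.7 or above. The borrowed script would give much higher supports for the same alignments, leaving my supervisor's rule with hardly anything to reject. It would need a new cutoff matched to IQ-TREE's selections. Waiting roughly five times longer is affordable, so I will decline the offer.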